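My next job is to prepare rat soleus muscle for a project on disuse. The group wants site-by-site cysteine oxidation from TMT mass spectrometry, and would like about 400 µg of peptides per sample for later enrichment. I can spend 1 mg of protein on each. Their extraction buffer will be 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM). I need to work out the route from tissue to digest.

The detail that matters is that their pH 6.0 buffer is already suitable for SP3, the capture of protein on carboxylate magnetic beads with ethanol. That is established for mouse cells and muscle, and rat soleus is mammalian muscle in the same mixture, so I'll load it directly. Habit would have me titrate each extract upward, but I'd be fighting 250 mM MES to enable binding that already works. The NEM can stay in too.

I'll homogenize the tissue in their buffer, leaving NEM out of the portions meant as total-thiol controls. Then I'll shear the DNA, incubate at 55 °C for 30 minutes and measure the protein concentration.

At this scale I need 1 mg of protein in 500 µl, made up with the matching lysis buffer. I'll drain 5 mg of beads on the magnet, put the extract on them and add 500 µl of absolute ethanol. After mixing, I'll collect the beads, remove the liquid and wash five times with 80% ethanol. The controls get identical handling.

The enzymes do need a mildly alkaline buffer, so the washed beads go into 50 mM HEPES, pH 7.7. I'll add trypsin and Lys-C at 1:100 each, which means 10 µg of each enzyme. Including Lys-C cuts missed cleavages by a third or more relative to trypsin alone. After digestion I'll draw off the peptides, elute the beads again and combine the two portions. The later TMT reaction must be mildly alkaline as well.

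Will that give them enough? I can budget on roughly 500 µg of peptides or more. A yield near half wouldn't mean that half the protein failed to bind, since washing, digestion and elution all take a share. It covers their request, so I'll set aside 5 mg of beads per sample and write the bench sheet with loading at pH 6.0.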